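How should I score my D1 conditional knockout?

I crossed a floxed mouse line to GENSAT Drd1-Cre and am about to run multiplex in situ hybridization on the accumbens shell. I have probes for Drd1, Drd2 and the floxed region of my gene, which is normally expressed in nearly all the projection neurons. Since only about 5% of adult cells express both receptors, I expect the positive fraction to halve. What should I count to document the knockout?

Count D1 and D2 cells separately, and compare each with the same cell type in Cre-negative mice. This driver can remove the transcript from most D2 neurons as well, so be prepared for only about a quarter of neurons to score positive, much of that being background. Recombination is permanent, which means adult co-expression puts no ceiling on the loss.

1. Process Cre-negative, conditional and, if you can get it, germline-null tissue together, with both cell markers. Neighboring D2 cells cannot serve as your normal reference.

2. Get the probe's exact boundaries. Probes for short deletions may extend into retained exons and detect truncated transcripts. Look for those by RT-PCR across the deletion.

3. Set intensity and dot-count thresholds on the Cre-negative and null sections, then score blind. If one dot counts as positive, roughly a fifth of null cells may pass.

4. For each cell type, calculate retention from the positive fractions as (conditional − null) / (Cre-negative − null). A selective knockout gives nearly zero in D1 cells and nearly 100% in D2 cells. Without a null, you can still measure a drop from control, but you cannot say how much of the remainder is background.

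5. If both types lose signal, do not assign a phenotype to D1 cells alone. A normal phenotype in a validated D2 knockout would argue that D2 loss is insufficient, although combined loss could still be required. Deletion restricted to adult D1 cells, validated in the same way, can test that.

The evidence for this problem is narrow and rests on mRNA. Developmental recombination is a plausible explanation, but indirect downregulation in D2 cells is also possible. Your allele may turn out to be selectively deleted, so measure each combination of allele and driver.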